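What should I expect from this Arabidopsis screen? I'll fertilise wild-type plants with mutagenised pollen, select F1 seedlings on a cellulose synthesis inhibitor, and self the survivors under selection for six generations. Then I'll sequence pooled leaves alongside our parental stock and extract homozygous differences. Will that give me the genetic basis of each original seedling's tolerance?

The usual fear is confusing existing strain variants with induced ones, but sequencing your parent handles that.

The harder issue is that you are using distant descendants as witnesses for an ancestor. Over repeated reproduction, lineages that discard a liability replace those that keep it. Yeast forced to use an essential protein in two pieces can regain the intact version during unselected growth, probably because rare repaired cells multiply faster.

Your liability could be an embryo-lethal allele. A selected F1 can be a double heterozygote whose two recessive loss-of-function mutations weaken one complex. If either gives tolerance alone when homozygous, selection can fix it while the lethal partner drains away. You would find one convincing gene and wrongly call the founder's allele dominant. This scenario rests on slim evidence in worms, so I can't predict its frequency in plants, and true dominants remain possible.

Save leaf DNA from each founder, keep its first selfed seed, and sequence that earliest material. Retain heterozygous calls, including hits in essential genes, even if generation six breeds true and one transgene rescues it. Then test your leading allele heterozygously in a clean background. If those seedlings fail at the original dose, cross in candidate partners and compare double with single heterozygotes, scoring plenty because survival may be weak.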